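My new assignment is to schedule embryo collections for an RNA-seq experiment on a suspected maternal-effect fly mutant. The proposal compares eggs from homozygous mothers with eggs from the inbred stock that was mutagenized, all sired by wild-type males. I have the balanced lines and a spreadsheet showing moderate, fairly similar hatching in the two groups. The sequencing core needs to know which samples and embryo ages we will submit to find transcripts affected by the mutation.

The sample list depends on whether the mutation disturbs development and whether our reference is healthy. The spreadsheet settles neither. Inbred stocks can be badly subfertile, and if many reference eggs arrest at once, I would be sequencing stalled eggs and calling them normal. Switching to balancer sisters alone could credit the mutation with background defects that the sisters mask. I need both controls and a look at the nuclei before booking anything.

1. I will cross parental females, balancer sisters and mutants to the same wild-type males, combining two independent alleles if we have them.
2. After 48 hours at 25°C, I will score 300 to 400 eggs apiece for hatching. Substantial disagreement between the controls warns me that background matters.
3. From brief lays fixed at roughly 50 and 90 minutes, I will DAPI-stain at least 150 eggs per cross. The cycle is about 1 + log2(nuclei) up to cycle 8, and peripheral nuclei give the later ones.
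4. I will model cycle against maternal genotype and collection time by ordinal logistic regression, checking the three ascending pairwise P values against 0.0167, 0.025 and 0.05 until one fails.
5. I will identify the stage at which parental embryos pile up, perhaps cycle 1, and repeat the fit without embryos stalled there in any group. Both results and each excluded fraction go in my report. The parental loss is no fixed correction, since balancing may have changed the mutant's background.

If the controls become alike and the mutant still departs from each, I will submit all three genotypes, matched by stage around where the mutant diverges, with background arrests sorted out of every pool. If the mutant tracks the parent, background could explain everything, or the mutation could act at the same stage. In that case, sequencing waits for outcrossing or transgenic rescue.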